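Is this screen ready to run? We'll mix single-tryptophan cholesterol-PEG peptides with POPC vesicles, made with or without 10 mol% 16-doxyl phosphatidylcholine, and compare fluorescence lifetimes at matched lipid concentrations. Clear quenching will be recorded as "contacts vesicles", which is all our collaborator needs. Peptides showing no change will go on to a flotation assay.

Your quencher rides on a flexible chain, and reporters mounted that way can act far from where diagrams put them. A 16-doxyl group probably swings up to the interface, so a surface tryptophan can be mistaken for one in the core.

That may well happen in your samples, but it produces an error only when someone translates quenching into depth. You are asking about contact. The label belongs to a phospholipid that stays in the vesicle, so quenching at the surface and quenching in the core both mean that the peptide reached the membrane.

Run it as planned. Compare each peptide with its unlabelled-vesicle control, score reproducible lifetime shortening as contact, and send the rest to flotation.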